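A cell biologist would naturally assume that stem-cell-derived and primary lung cells should be compared in identical cultures. Yet the supporting fibroblasts that primary cells require make the derived cells lose identity markers. Matching the cultures therefore understates how alike the two can be.

Membrane researchers meet something similar. A silicone-containing oil pretreatment gives well-sealed lipid membranes, but can leave lipid-polymer blends leaky, possibly because leftover oil disturbs the seal. Hexadecane alone suits both. In each case, a condition that is comfortable for one candidate makes the other look defective.

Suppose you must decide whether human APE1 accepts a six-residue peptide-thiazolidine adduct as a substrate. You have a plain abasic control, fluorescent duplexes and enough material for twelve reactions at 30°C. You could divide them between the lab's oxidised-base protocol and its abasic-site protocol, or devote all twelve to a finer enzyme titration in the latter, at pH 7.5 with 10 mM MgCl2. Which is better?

The titration leaves unlike candidates under the reference's preferred conditions throughout, so it cannot distinguish inability from an unsuitable setting.

| Part | Cells | Membranes | APE1 |
|---|---|---|---|
| Reference | Primary cells | Pure lipid | Plain abasic site |
| Shared setting | Fibroblasts | Silicone mixture | High-magnesium buffer |
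| Underrated candidate | Derived cells | Blend | Adduct |
| False verdict | Poor resemblance | Bad insulator | Resistant lesion |

The match is one of experimental design. Why a peptide adduct can need different conditions is unknown.

Divide the reactions, making sure that the oxidised-base protocol uses pH 6.8 and 0.1 mM MgCl2. Under those nucleotide incision conditions, about 20 nM APE1 saturates cutting of a shorter, Cys-Gly-Arg adduct, with a half-life of roughly 17 minutes, though your longer one may behave differently. Under the others, even micromolar enzyme barely cuts that shorter adduct. Follow both for 40 minutes with enzyme-free controls. Label the 3′ end, and score the adduct as a substrate when its loss exceeds the controls and a slower, peptide-bearing fragment appears. State the buffer with each verdict.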